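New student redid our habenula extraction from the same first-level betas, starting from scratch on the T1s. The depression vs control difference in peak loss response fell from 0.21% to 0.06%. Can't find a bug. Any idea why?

With identical betas, the likeliest cause is the masks. In a tiny nucleus, new outlines can shift one group more than the other. A peak tends to rise with the number of voxels searched, so if the original tracings were larger in one group, perhaps through knowing the diagnosis, that alone could create a difference. Either set might also include thalamus or noisy ventricle voxels, or the new T1 coregistration may have shifted things by a voxel.

Run both sets through one script with the same peak rule. Compare voxel counts by group, plot each person's change in peak against their change in mask size, and test whether the peak changes differ between groups. Then overlay both masks on the EPI for the biggest movers to check borders and alignment.

I would trace blind to one protocol and use the mask mean, which is less sensitive to size, then repeat with an atlas mask. Trust neither figure yet. Report every version, and call the difference method dependent unless its direction and rough size hold across outlines.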